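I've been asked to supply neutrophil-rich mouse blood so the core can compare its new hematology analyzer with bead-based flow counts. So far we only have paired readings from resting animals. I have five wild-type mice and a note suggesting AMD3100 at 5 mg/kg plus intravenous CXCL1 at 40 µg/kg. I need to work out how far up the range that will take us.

One syringe would be convenient, but those doses delivered together can kill a mouse quickly, and being wild-type is no protection. I'll use the tolerated order: AMD3100, a 20-minute timer, then CXCL1.

The warning rests on little evidence, and experience elsewhere is mixed. I'll therefore check the spaced injections in two mice, staying beside them with humane stopping criteria already settled.

For range, I can expect about 10 to 14 times resting counts. The responses roughly add, giving at best around double one agent's effect, so an extra twofold dilution is my starting point.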